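Boiled enzyme, painted on a leaf, saves some beetle larvae that cannot digest plant cell walls. So does an unrelated protein, probably because either is easy food. Comparing active enzyme with the bare liquid therefore exaggerates what catalysis does.

I also read that stem pieces shaken in medium and solvent can yield shoots with doubled chromosomes without any doubling drug, possibly through stress. The drug has earned only the surplus. In both cases a treatment brings more than its advertised activity, and the extras have effects too.

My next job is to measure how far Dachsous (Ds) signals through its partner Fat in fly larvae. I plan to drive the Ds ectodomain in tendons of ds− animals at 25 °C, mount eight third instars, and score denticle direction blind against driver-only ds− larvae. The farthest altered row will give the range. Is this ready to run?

My comparison removes the entire treatment, so anything it does incidentally will be booked to its intended action. Driver-only larvae are my bare liquid, and a weak distant shift is like a handful of doubled shoots, small enough to be all background. I could report two cells when the range is one.

Indeed, rows two cells from the tendons shift even when Ds is driven in ft− larvae, where Ds–Fat bridges cannot form. Nobody knows why. That genotype is my boiled enzyme, except that I have changed the animal, and ds− and ft− patterns already differ. It needs its own baseline.

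I'll add ft− with driver and the same construct, and ft− with driver alone. For each row I'll subtract the matching baseline from each expressing group, then count only a shift toward the source that exceeds the ft− shift.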